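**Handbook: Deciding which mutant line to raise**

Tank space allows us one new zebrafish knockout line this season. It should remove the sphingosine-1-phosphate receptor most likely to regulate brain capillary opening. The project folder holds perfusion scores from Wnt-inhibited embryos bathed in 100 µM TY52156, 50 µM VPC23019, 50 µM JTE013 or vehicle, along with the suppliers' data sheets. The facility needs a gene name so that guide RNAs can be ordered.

1. **Establish which fish receptor each drug blocks before naming a gene.** Data sheets give mammalian targets and could cost you months on the wrong line. Inject one-cell embryos with a single receptor mRNA: s1pr1 at 150–300 pg, s1pr2 at 20 pg, or s1pr3a or s1pr5a at 300 pg. Adjust for consistent defects, then test every drug against every receptor from 5.5 to 24 hours post fertilization. A smaller affected fraction than in vehicle indicates blockade.
2. **Relabel the perfusion scores accordingly.** Expect TY52156 to point to s1pr1, despite its S1PR3 label. VPC23019 cannot select a gene, since it seems to inhibit all four. A negative JTE013 result cannot exclude s1pr2, because this dose fails to rescue even that receptor's overexpression.
3. **Compare with expression.** Brain capillaries mainly express s1pr1 and s1pr5a, so improved perfusion with TY52156 would make s1pr1 the leading candidate.
4. **Try a transient CRISPR knockout before committing tanks.** The drug assignments are provisional and lack binding data. Raise the line if the knockout at least partly restores lumens under Wnt inhibition.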